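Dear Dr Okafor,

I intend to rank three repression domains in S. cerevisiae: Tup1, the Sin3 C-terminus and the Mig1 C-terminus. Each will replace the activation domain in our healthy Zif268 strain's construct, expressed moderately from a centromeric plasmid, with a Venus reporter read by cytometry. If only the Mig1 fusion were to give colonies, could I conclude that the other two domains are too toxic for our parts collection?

Dear colleague,

All your candidates share one partner, so you would be ranking combinations, and that partner has been vetted only for switching genes on. When a binding protein has many incidental sites, attaching an effective silencer can turn harmless occupancy into the loss of something vital. A good effector may then look like a poisonous one.

Your shared partner, Zif268, has a nine-base site, and probably directs repression to host genes as well as Venus. You could end up rejecting Tup1, an excellent domain, and keeping a Mig1 fusion that grows but splits cells into repressed and unrepressed populations.

That conclusion would therefore be wrong. Direct Zif268 fusions to Tup1 or the Sin3 C-terminus can fail to give pickable colonies under your conditions, while the same domains on TetR repress and leave colony growth normal. Do the ranking on TetR. Place it first, followed by an SV40 nuclear localisation linker and each domain, using residues 123–504 for Mig1, and express them from the HAC1 promoter. Drive Venus from TEF1 with four tet operators. Against that reporter alone, expect Tup1 and Mig1 to repress roughly a hundredfold or more, and Sin3 much less.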